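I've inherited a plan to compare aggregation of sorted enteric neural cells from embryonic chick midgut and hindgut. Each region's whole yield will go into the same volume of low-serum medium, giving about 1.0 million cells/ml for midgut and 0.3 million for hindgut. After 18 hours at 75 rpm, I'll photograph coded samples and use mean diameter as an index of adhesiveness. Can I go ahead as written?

The groups differ in starting concentration as well as origin, and the readout is the size of something that assembles itself. If many clusters begin together, use up the loose material and then fail to join, each finishes small, however sticky its parts were.

That is probably what happens in quail enteric cells, whose aggregates develop a poorly adhesive outer layer. Their diameter is steady from about 0.17 to 0.5 million cells/ml and lower in denser suspensions. For chick I have only a suspicion, but if it holds, the midgut aggregates will be undersized, and I could wrongly call midgut cells less adhesive.

Even aggregates that restrict their own growth needn't reach a fixed size, so the plan has to change. I'll count after recovery from sorting and set both regions to 0.3 million cells/ml in equal volumes. Spare midgut cells can go into a pilot at 0.3 and 1.0 million, where I'll size at least 50 aggregates per density, tally small or loose clusters separately, and tile whole samples for counts. If chick behaves like quail, the dense wells should show smaller diameters and more than 3.3 times the number, across independent preparations.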